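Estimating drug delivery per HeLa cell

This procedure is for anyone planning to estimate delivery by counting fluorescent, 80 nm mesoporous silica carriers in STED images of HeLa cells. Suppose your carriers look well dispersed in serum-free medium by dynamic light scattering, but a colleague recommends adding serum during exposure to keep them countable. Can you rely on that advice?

Use 10% fetal bovine serum, and verify the result on your cells.

1. Expose HeLa cells with and without serum. On A549 cells, serum-free silica forms micrometre-sized clumps that saturate the STED detector despite good light scattering results, whereas serum gives countable spots.
2. Image both at matching low-power confocal settings, since that benefit might not carry over to porous carriers on HeLa cells.
3. Label estimates with the medium, as counts in serum do not measure serum-free delivery.
4. If the serum sample shows separate, unsaturated spots, proceed to count objects per cell.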